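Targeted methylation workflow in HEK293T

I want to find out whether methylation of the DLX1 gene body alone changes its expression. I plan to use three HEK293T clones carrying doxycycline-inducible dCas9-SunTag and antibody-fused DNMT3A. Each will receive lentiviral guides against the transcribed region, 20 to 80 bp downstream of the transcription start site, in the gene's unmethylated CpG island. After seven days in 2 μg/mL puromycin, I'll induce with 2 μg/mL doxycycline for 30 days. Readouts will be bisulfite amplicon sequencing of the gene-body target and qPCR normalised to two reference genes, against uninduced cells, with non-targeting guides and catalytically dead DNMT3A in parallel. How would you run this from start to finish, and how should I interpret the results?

SunTag recruits multiple DNMT3A molecules, which can methylate DNA hundreds of bases away. Your guides sit effectively within the promoter, so 30 days will probably methylate it and reduce DLX1 expression. Bound dCas9 also obstructs transcription there. Dead DNMT3A controls for obstruction, but cannot separate promoter from gene-body methylation.

First, move the guides roughly 1–2 kb or more downstream, avoiding alternative promoters. Then transduce, select and induce with your planned controls, sampling at days 0, 7, 14 and 30 for qPCR and bisulfite sequencing of both target and promoter. Attribute an expression change to gene-body methylation only if it requires targeted, active enzyme and the promoter stays unmethylated.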